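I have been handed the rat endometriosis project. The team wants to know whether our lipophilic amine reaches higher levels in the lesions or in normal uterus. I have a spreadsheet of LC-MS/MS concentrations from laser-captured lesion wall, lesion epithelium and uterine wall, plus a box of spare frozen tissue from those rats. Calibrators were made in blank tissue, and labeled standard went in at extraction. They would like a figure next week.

My first job is to get ordinary homogenates out of that box, with trimmed lesion and uterus from each rat. Without them, I cannot tell a tissue that holds less drug from one that yields less after laser capture. The labeled standard is no help with drug that vanished on the slide or never left the tissue, and uneven losses could flip my answer.

I will pair the measurements by rat, calculate captured / homogenate, and take a geometric mean and interval for each tissue. Calling that f, I need the raw lesion-to-uterus ratio × f(uterus) / f(lesion), with both uncertainties in the error bars. Could I use factors from another compound? No, too little is known about how they transfer. I should also check bench stability in both matrices.

The epithelium is too thin to cut out by hand. I will assume the lesion factor, flag that, and try other plausible values. My legend will say what was scaled.

If the spare tissue proves unusable, I can report drug in all three regions, but I will leave them unranked.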